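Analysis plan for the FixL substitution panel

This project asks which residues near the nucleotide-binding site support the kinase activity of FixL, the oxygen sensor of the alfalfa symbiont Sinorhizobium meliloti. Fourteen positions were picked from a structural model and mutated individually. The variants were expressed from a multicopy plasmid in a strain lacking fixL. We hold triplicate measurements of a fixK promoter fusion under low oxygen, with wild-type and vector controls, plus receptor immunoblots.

The customary analysis compares each strain with wild type and dismisses positions where expression is unchanged. That undercounts important residues, since leftover kinase activity can fully activate a promoter. Multicopy expression may make this worse, and further replication cannot correct it.

We will therefore base the calls on these steps.

1. We will purify wild type, a variant with alanine at the phosphoaccepting histidine, and the mutants, taking those with unchanged expression first.
2. Equal amounts will receive [γ-32P]ATP under low oxygen in at least three runs. Sampling will stay within the wild-type linear phase, because slow enzymes can catch up later.
3. After SDS-PAGE, we will divide background-corrected radiolabel by Coomassie signal and express each slope over time as a fraction of the wild-type slope.
4. Our provisional cutoff is 0.5, provided that it lies outside the variation among wild-type preparations.

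Normal expression with a reduced rate will be reported as "important, masked in vivo," after an aggregation check. Only two normal results will earn "unimportant under these conditions." Intervals spanning the cutoff, and defective expression with a normal rate, will remain unresolved.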